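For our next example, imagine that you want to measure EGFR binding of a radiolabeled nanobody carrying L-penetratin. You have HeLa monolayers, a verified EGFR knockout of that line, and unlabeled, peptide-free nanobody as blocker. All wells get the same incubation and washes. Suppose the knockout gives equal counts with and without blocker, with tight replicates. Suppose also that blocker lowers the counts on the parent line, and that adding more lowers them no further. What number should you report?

Look first at the two sets of knockout wells. They agree, and that is the most useful thing you know about this assay.

Why do I start there? An anti-EGFR nanobody carrying L-penetratin binds substantially to nominally receptor-negative HEK293 monolayers, and excess peptide-free nanobody blocks part of that binding. Competition alone, then, doesn't tell you where a tracer was bound. Had our knockout lost counts beyond replicate scatter, we would know that some blockable signal was independent of EGFR.

But our knockout loses none, and the replicates are tight enough to make that informative. Whatever sticks to those cells contributes equally with and without blocker, so it cancels when you subtract.

Now consider the opposite error. Incomplete competition would leave receptor binding in the blocked wells and make your answer too small. Here extra blocker changes nothing, so competition has plateaued.

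Go ahead with the ordinary calculation. Subtract mean blocked counts from mean total counts on the parent line, and report that as EGFR-specific binding, with the knockout data alongside.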